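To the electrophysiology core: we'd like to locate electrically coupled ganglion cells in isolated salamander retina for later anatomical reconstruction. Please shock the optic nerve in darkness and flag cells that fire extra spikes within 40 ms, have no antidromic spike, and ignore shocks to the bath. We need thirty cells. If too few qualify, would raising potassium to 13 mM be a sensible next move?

Before increasing the yield, we would question a selection rule that treats every unexplained response as a transmitted one. Mass stimulation may change the responsiveness of cells themselves, and such a rule would count those cells as connected.

Both of your exclusions leave room for an excitability change produced through the nerve. Higher potassium may well give you more excited cells, but it affects both membranes and circuits, so you could spend months reconstructing cells wrongly labelled as coupled.

In this preparation, gap-junction blockade spares the early firing while eliminating the suppression that follows. The early phase may therefore be partly intrinsic, although other routes haven't been excluded.

We suggest staying in normal potassium and testing the phases individually. We would select cells firing above 1 Hz, record 640 ms after each of 100–200 shocks, and repeat in 100 µM meclofenamic acid. Separately, we would apply 100 µM picrotoxin with 1 µM strychnine. Suppression sensitive to both would mark cells that probably receive feedback through coupled amacrine cells. Cells whose excitation survives should not enter your coupled set on that evidence.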